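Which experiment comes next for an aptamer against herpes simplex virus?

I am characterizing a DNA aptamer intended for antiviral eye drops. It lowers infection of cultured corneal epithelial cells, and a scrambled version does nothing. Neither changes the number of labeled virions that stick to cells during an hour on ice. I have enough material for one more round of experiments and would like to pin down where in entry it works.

Most people would go straight to a polyethylene glycol rescue, assuming that attachment has been cleared. However, rescue only implicates fusion or the uptake preceding it, and an attachment defect could be present as well. Your ice result does not exclude one, because cold cells may register little beyond the first tether. Up to about half the virus could go missing at body temperature without that assay noticing.

Spend your material on a 37°C comparison. Pretreat virus carrying different capsid and envelope labels with aptamer, scramble or buffer for two hours at 37°C. Keep portions for ice binding and infectivity. Apply the rest to warm cells for 20 minutes, refeed with the same treatment, and fix at 120 minutes overall.

Ask first whether total particles per cell, surface included, have fallen. That would suggest poorer stable attachment. Then ask whether a smaller fraction of capsids has lost envelope signal, which would indicate poorer penetration.

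This has little direct backing for your virus, and matters less if receptor binding is already firm on ice. A few earlier fixations will help distinguish degradation from failed retention.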